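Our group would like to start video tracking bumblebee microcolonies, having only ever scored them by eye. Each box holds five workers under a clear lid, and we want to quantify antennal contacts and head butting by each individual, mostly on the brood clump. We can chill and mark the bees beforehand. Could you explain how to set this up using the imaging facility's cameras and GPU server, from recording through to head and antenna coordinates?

I'd use SLEAP for head and antenna coordinates, with thorax marks for identity. Chill the bees until just immobile, glue on distinct matte colored tags clear of the wing bases, and allow a day's recovery. If filming under red or infrared light, which disturbs them less, use black and white patterns instead.

Mount a camera overhead, aiming for at least 20 pixels per millimeter, 60 frames per second and exposures of 1 to 2 ms. Focus on the brood top at around f/8, and light diffusely from the sides to avoid lid reflections. Check that moving antennae are visible against the brood in a pilot clip. If they aren't, frame the clump more tightly. Keep spare lids, since bees soil them.

In SLEAP, label head, thorax, abdomen tip, and each antenna's base, elbow and tip. Start with 100 frames across boxes, train a top-down model on the server, then correct predictions and retrain until you have roughly 300 to 500 frames, emphasizing crowded brood scenes. Run tracking, fix identities against the tags, and export coordinates as CSV or HDF5, using a ruler filmed at brood height for scale.

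If crowding keeps causing dropped points or swaps, and all five bees stay in view, try a single-animal DeepLabCut project with separate parts per bee (red_head, blue_head and so on), using the same five tags in every box. It predicts every named point, even hidden ones. The benefit is uncertain in bees, so check which gets more points right on held-out, hand-labeled brood frames.

Flag contacts by antenna proximity and butts by rapid lunges, then compare with your manual scoring. If antenna tips are too often hidden, use head distance and orientation to find encounters and score those by eye.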